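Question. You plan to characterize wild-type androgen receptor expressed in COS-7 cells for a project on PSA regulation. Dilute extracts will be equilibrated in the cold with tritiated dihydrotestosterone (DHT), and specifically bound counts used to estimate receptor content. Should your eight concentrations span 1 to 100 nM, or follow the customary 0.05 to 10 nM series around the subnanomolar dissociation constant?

Model answer. Choosing doses from affinity can mislead when the measured response needs more input than binding does, because the whole low range then reads as background. That requires a further step with its own threshold. In reporter assays, the promoter can supply one: PSA in COS-7 cells may barely respond at 1 nM DHT, unlike a tandem-element reporter, yet respond strongly at 10 nM. Evidence across laboratories is mixed, so reporter users should check it locally.

This assay counts bound hormone in an extract. No promoter lies between binding and signal, so affinity is the right guide. The higher series would put most points near saturation and add nonspecific binding. Use the customary 0.05 to 10 nM series and fit the usual saturation curve.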